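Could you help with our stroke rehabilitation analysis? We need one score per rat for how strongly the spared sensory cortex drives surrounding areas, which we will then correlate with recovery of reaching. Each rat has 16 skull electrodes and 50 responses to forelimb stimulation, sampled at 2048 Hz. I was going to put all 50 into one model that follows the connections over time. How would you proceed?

Run a General Linear Kalman Filter on each response individually, with both adaptation constants at 0.02. Average squared partial directed coherence over responses and your frequency band, then score the spared site's peak summed outflow. Allow for a slightly delayed peak.

At your sampling rate, a combined model with those constants can overfit and credit the wrong site, undermining your correlation despite excellent fit statistics. It would need downsampling to about 500 Hz or much smaller constants. These settings have had little testing, so check that the rats' ranking holds when you vary them.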